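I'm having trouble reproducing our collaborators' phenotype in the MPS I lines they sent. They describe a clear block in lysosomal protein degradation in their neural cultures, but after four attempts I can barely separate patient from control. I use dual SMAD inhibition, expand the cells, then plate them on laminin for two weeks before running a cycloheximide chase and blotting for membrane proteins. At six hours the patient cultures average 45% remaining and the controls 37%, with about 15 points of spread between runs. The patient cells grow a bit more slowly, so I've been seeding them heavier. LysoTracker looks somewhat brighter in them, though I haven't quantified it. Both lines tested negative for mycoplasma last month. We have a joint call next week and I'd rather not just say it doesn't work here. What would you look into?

I'd first suspect that your cultures haven't matured or accumulated enough storage material. Two weeks is short, and dividing progenitors dilute storage and can degrade proteins normally even when neurons cannot. However, an eight-point gap with that spread neither confirms nor excludes their result.

- Culture age is the first thing to test. Compare two, four and six weeks, staining for Ki67 and MAP2 to check that both lines mature similarly.
- You may be following unaffected proteins, since a block can be cargo-selective, possibly depending on entry route. To check this in MPS I, match their target and any ligand. Then, if needed, compare ligand-triggered loss of EGFR and the lipid raft protein CAR (coxsackievirus and adenovirus receptor).
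- Unequal seeding could mask a difference, because density affects differentiation and lysosomal activity. Try two matched densities and count nuclei at harvest.
- The chase may be insensitive, since cycloheximide suppresses autophagy and some membrane protein loss is proteasomal. Sample at 0, 3, 6 and 12 hours, with a 100 nM bafilomycin control. If that doesn't protect your protein, switch targets or use DQ-BSA.

Before the call, plot the patient and control values paired by run, separately for each protein, as a consistent gap could be hiding in the spread. Quantify LysoTracker per cell and check IDUA activity to exclude a mix-up. Deficient enzyme with little lysosomal expansion would favour ageing the cultures longer.

You can then report a small difference in their direction that is still within your variability. Ask for their exact culture age, density, target protein, ligand and medium, especially any serum, which can supply the missing enzyme. Offer to swap lysates too, which would separate culture differences from blotting differences.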